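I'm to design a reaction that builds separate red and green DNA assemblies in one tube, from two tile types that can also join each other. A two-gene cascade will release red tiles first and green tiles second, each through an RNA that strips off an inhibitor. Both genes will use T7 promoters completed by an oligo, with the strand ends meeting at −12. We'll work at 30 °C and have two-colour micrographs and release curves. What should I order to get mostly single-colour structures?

Colour separation depends on timing. Since the tiles are compatible, I need red to assemble before much green is available. My instinct is to copy one promoter layout into both genes, but if both have template nicks I'll get mixed assemblies.

So the important choice is the broken strand in gene two. A non-template nick at −12 gives slower transcription and about twice the response time, and in the second gene it gives largely segregated assemblies. Nobody has settled why it is slower, and my choice doesn't depend on that.

Gene one should be fast, so its non-template strand stays continuous and its activator supplies the upstream template segment. Gene two gets the reverse. I shouldn't skimp on polymerase, because at 1 U/µL the slow cascade will still be unfinished after ten hours.

Before imaging, I'll run my second transcript with each nick, an intact promoter and no activator, all with one enzyme batch. I'll compare onset and half-time, since plateaus can hide the delay. I'm ordering gene one template-nicked and gene two non-template-nicked, plus the comparison strands.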